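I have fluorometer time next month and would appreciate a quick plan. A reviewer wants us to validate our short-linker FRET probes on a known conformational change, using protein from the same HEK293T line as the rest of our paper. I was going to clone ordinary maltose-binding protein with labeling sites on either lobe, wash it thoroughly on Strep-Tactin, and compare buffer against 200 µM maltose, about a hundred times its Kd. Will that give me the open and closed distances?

You will probably get the closed distance in both cuvettes. Ordinary MBP from that line can hang on to an apparent endogenous ligand through washing and even ion exchange, however readily it releases maltose. Clone the W340A variant instead, whose weaker pocket lets it purify open. Then increase maltose to 10 mM, because the mutant's Kd is around 280 µM and your 200 µM would fill under half the sites. The carryover is not well characterized, so verify that maltose produces a saturable shortening of roughly the crystallographic size before reporting an open distance.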